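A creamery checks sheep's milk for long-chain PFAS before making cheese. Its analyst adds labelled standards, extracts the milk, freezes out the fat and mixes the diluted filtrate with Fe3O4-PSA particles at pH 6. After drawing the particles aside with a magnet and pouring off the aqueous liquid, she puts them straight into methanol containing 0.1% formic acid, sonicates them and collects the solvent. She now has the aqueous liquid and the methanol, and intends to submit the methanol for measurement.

Her choice is correct, and the methanol can go forward as planned. Trouble arises with these particles when an organic wash comes between loading and the intended elution. Solvents such as acetone release long-chain PFAS without any base, so a wash meant to remove fat can leave little for the next fraction.

This preparation contains no such wash. The fat was removed before loading, and the acidified methanol was the first solvent applied to the loaded particles. It is also an effective eluent for this sorbent. No earlier organic fraction exists to be rescued, and adding an ammonia step is unnecessary.

She should make sure that no particles remain, evaporate the eluate nearly to dryness under nitrogen, and redissolve it in 200 µL of methanol. The vial should be polypropylene with no PTFE liner, to avoid background contamination. Concentrations are then calculated against the labelled standards in the normal way. Routine blanks and spiked milk accompany the batch, with targets of 70–120% for corrected recovery and less than 20% for relative standard deviation.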